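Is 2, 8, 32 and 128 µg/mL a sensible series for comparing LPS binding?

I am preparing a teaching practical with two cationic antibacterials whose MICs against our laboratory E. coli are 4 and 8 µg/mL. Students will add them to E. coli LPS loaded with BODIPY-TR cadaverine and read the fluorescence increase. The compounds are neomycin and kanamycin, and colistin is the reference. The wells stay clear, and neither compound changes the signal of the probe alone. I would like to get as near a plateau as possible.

Yes, that is a reasonable first series.

A wide range causes trouble with surfactant-like compounds, such as amines with one charge and a long hydrocarbon tail. Their signal can peak near the MIC and fall from about twice the MIC, probably because they form mixed micelles with LPS that gather and quench the released probe. For those, you would start between one eighth of the MIC and the MIC itself.

Your compounds, however, are aminoglycosides. They are very water-soluble polycations with no lipophilic tail to form such micelles, so there is no reason to stop at the MIC.

Run your series in replicate, keeping LPS, probe, buffer and incubation time constant. Calculate the percentage response as 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS plus probe, and Fref is LPS plus probe with excess colistin, such as 60 µg/mL. Have the students compare the curves on a molar axis, including the top doses. If a curve is still climbing at 128 µg/mL, extend it, and add intermediate points if you want to fit a midpoint.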